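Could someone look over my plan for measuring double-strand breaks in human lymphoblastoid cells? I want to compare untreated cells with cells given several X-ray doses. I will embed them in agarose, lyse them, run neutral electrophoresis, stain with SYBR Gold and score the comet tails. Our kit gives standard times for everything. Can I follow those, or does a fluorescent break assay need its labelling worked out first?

Follow the standard times. Labelling needs special attention when terminal transferase adds a bulky dye-dUTP to DNA ends in fixed human cells. There, the number of signals reportedly depends on incubation time and natural dNTP concentration, and it is unsettled whether the additional ones are breaks. People doing that should choose their reaction by how far damaged cells exceed untreated ones.

Your readout is how DNA moves through agarose, and the stain goes on after the movement is over. You have no enzyme building tails and no nucleotide mix to tune, so proceed as usual.

1. Irradiate the cells on ice and keep them cold to limit repair. Handle the untreated sample alongside them, under dim light.
2. Suspend them in cold PBS at about 100,000 cells per mL.
3. Mix one part cells with ten parts molten low-melting agarose held at 37 °C. Spread this on coated slides and let it set at 4 °C.
4. Lyse for the time your kit specifies, then equilibrate in cold neutral electrophoresis buffer for about 30 minutes.
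5. Run at about 1 V/cm for the recommended time. Put every dose in the same run, so that differences between runs cannot pass for a dose effect.
6. Carry out the kit's washing and drying steps, then stain with SYBR Gold.
7. Photograph coded slides at one exposure, without saturating the comet heads.
8. Score 50 to 100 comets per slide, skipping overlapping ones and those at the gel edge. Record percent tail DNA, which is 100 times the tail intensity divided by the whole comet's intensity.
9. Take the median for each slide, and repeat with at least three independent cultures. Treat the culture as your replicate.

Run the kit protocol as written, and plot percent tail DNA against dose with untreated cells as the zero point.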